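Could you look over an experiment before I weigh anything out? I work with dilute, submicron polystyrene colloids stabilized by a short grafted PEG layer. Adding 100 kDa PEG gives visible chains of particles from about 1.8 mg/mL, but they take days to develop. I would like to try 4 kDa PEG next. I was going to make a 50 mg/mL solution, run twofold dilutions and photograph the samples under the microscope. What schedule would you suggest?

Change the concentrations first, because even your undiluted solution is probably too weak. On grafted latex, allow 40–50 times as much short polymer by weight. For you, that means about 70–90 mg/mL. Coil-size calculations suggest a much smaller increase, but they ignore the soft coating, and dilute formulas become unreliable as chains approach overlap.

Dissolve the PEG at 300 mg/mL so that you have room above the estimate after mixing 1:1 with particles. Set up tubes at 0, 40, 60, 80, 100, 125 and 150 mg/mL final. Use your normal particle loading, since it affects onset, and stay close to 20 °C.

Start watching soon after mixing. Expect bulk separation and settling, and do not wait for the chains you saw before. Add closer steps around the first tube that separates, or go higher if all remain milky. Finally, dilute a sediment well below onset and confirm that it redisperses.

My multiplier is only a guide from limited work on one kind of bead, so let your tubes decide the dose.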